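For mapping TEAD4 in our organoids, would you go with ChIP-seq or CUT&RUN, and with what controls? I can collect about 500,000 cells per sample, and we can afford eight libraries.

I'd use CUT&RUN. Your 500,000 cells are a standard amount for one reaction, whereas transcription factor ChIP-seq usually needs several million.

For one condition, sequence three biological replicates of TEAD4, three matched IgG controls, one H3K4me3 positive control and one TEAD4 reaction in knockout or knockdown cells. That last library is your best specificity test, though a second antibody is a useful substitute. For two conditions, run three TEAD4 replicates and one IgG each, and check the positive control by qPCR. Splitting a harvest between TEAD4 and IgG is reasonable.

Remove the Matrigel thoroughly, dissociate gently and start with unfixed cells. Titrate digitonin around 0.01 to 0.05% using trypan blue, and use about 0.5 micrograms of antibody overnight at 4°C, checking whether it recognizes other TEADs. Aim for 5 to 10 million read pairs, with library cleanups that preserve short inserts.

Before spending libraries, pilot by qPCR at the CCN1, CCN2 and ANKRD1 promoters against a gene desert. If enrichment is weak, try another antibody or 0.1% formaldehyde for one to two minutes. I'd only move to ChIP, pooling harvests, if both fail.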